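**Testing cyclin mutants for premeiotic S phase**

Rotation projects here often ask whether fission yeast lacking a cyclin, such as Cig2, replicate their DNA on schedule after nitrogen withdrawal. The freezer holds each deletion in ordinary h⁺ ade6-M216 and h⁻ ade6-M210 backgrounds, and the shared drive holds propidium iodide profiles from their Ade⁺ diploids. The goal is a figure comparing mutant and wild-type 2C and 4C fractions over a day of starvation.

1. Move the deletion into prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch. Diploids from the freezer stocks contain cells that mate or express one mating type, probably through switching, so their profiles can suggest false replication or false arrest.
2. Link natMX and hphMX to opposite mat1 alleles, reserving a third marker for the cyclin. Double resistance then requires both mating types.
3. Cross on malt extract, and streak onto yeast extract with both antibiotics the following day. Pick promptly, because overgrown diploids sporulate.
4. Seed minimal sporulation liquid, with nitrogen but no amino acids, at OD600 0.025. At 0.3–0.5, wash three times in nitrogen-free medium and resuspend at 0.5, so that cultures starve comparably.
5. Include map3 and mam1 promoter reporters in different colors to verify that cells express both types. Wild type should form spores within 24 hours without mating.
6. Run mei3Δ and mei4Δ to locate the unreplicated and replicated peaks.
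7. Exclude clumps and check by microscope, because 4C events need not be meiotic.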